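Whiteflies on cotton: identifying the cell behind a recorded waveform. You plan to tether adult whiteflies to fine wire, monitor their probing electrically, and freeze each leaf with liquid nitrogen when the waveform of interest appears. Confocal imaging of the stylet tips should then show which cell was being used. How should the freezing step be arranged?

Start by pouring on the leaf face opposite the whitefly. Aiming at the insect risks losing the stylets that identify the cell. With tethered aphids on melon, opposite-face pouring reportedly retains them more often, though still in only a third to a half of attempts. Whether whiteflies on cotton benefit has yet to be shown.

**Setup.** Secure leaf and tether to one holder before recording, and position it with the insect below before freezing. Solidify the nitrogen under vacuum, release the vacuum to melt it, and pour from above within about 15 seconds. Keep the leaf frozen under powdered dry ice, then freeze-substitute it in 95% ethanol, whether or not the whitefly is still attached.

**Check.** Alternate about ten pours on the far face with about ten on the insect, matching nitrogen preparation, volume, height and wire slack. Count leaves containing stylets and examine tissue preservation. Only a large difference will show.

**Action.** Allow at least two to three freezes per sample, plus dissection spares, and revise this as your yield emerges. Keep pouring on the far face unless direct pouring clearly wins.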